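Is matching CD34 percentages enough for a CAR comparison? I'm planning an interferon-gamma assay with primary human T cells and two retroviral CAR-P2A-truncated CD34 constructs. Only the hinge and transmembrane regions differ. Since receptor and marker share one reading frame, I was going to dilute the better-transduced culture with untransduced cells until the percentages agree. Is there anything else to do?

Yes, check the receptor protein first. A shared reading frame does not guarantee matching protein levels. In this system, one CD8-hinge peptide CAR is poorly expressed with P2A-CD34 attached, yet the culture looks well transduced. That CAR works without the cassette, and its CD28-hinge sibling works with or without it. Your dilution would leave such a loss looking like an inferior hinge.

Blot your two exact constructs at similar CD34-positive fractions, with an untransduced control. Five million cells per lysate and 0.2 µg/mL anti-CD3ζ work. Load equal protein, check GAPDH, and compare the CAR bands above the endogenous CD3ζ band.

You may wonder why the receptor goes missing. The cause is unknown. It could be an effect of the cassette, but a cloning error or rearrangement in that particular vector is also possible. Your next step is the same either way, because CD34 misses the loss and the blot reveals it.

Go ahead with the dilution if CAR levels are comparable. If either culture has little CAR, switch both designs to marker-free vectors and compare those.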